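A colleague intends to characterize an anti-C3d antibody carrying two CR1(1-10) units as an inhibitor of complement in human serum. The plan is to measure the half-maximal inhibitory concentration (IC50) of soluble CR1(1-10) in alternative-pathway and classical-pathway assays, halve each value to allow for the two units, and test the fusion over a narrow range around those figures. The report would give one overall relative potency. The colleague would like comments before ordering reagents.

Replace the assumed factor of two with a ratio measured in each pathway. In human serum, two-unit fusions of this kind are roughly 6 to 12 times as potent per mole as the soluble monomer in alternative-pathway assays. Halving the monomer's IC50 would therefore give a concentration about three to six times too high, and a narrow series could miss the midpoint altogether. The fusions also inhibit the classical pathway potently, but the large gain does not appear there. This holds for both hemolysis and C5b-9 ELISAs, so changing between those readouts will not rescue a single figure.

I would revise the work in this way.

1. Convert both stocks to moles of intact protein, counting each fusion molecule once.
2. Widen the dilution series to cover each full curve, extending the fusion's alternative-pathway series well below half the monomer's IC50.
3. Run monomer and fusion side by side in both pathways, with the same serum conditions for the two proteins within each assay.
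4. Fit the four IC50 values, and divide the monomer's by the fusion's for each pathway.
5. Compare the two ratios. Whatever lies behind a difference, the first thing to try is a separate potency expectation for each pathway, drawn from its own ratio.

Do not keep exactly two as a default for the classical pathway, because activity there is especially sensitive to attachment site. If the format is still open and potency is the goal, choose attachment to both heavy-chain C-termini. That is the most potent arrangement, and C-terminal fusions outperform N-terminal ones.

The pattern is known in vitro for fusions built on antibody 3d8b with a flexible linker, so for another antibody or linker, let these titrations set the numbers. Domain counting remains fine for stating how much inhibitor is in the tube. Order enough reagent for all four curves, and give the report one potency figure per pathway.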